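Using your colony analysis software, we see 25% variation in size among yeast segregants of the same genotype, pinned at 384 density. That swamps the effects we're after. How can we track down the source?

Start with plate position, the usual culprit. Plot colony sizes in their plate layout. Large edge colonies indicate nutrient advantage, gradients suggest uneven agar or drying, and patterns repeating across plates suggest pins. Check the detected outlines too, and reimage one plate rotated 180 degrees. Any pattern that stays with the camera is optical.

Then repin the segregants in quadruplicate at randomized positions, alongside a plate of one strain. If that plate is equally noisy, pour level plates, add a filler border, pin from fresh sources, image earlier and normalize to interspersed controls.

If replicates agree but segregants differ, the variation is heritable. Check for petites on glycerol, then mis-scored markers, diploids and segregating auxotrophies. If background variation remains, average more independent segregants per genotype.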